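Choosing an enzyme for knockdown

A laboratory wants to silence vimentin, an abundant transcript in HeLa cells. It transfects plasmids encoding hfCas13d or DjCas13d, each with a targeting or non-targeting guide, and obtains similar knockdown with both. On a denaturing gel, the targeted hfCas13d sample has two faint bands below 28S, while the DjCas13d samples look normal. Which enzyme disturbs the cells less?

The gel cannot rank or disqualify either enzyme. DjCas13d can dysregulate hundreds of genes without fragmenting rRNA, whereas the usually cleaner hfCas13d sometimes fragments it. Instead, coexpress untargeted mCherry from identical backbones in three or four replicates. At 48 hours, divide each enzyme's background-subtracted fluorescence with the vimentin guide by that with its own non-targeting guide. At comparable knockdown, choose the ratio nearest one, testing the enzyme-by-guide interaction by two-way ANOVA. Agreement with RNA-seq is established only for overexpressed targets, so sequence to confirm close or critical choices.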